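A structural biologist naturally expects that if a shortened RNA misfolds, a shorter one will too. But the native fold can reappear with further trimming, probably because loose strands from cut helices are no longer there to mispair.

Similarly, changing a few bases can switch off an embryonic gene enhancer that stays active when their whole region is deleted. A partly disrupted protein complex possibly jams the rest. In each case, the smaller intervention does more damage.

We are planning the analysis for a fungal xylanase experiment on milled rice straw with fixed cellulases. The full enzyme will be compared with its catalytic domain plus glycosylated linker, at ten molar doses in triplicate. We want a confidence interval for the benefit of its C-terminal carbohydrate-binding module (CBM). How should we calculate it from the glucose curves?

The estimate rests on an incomplete removal, and no interval accounts for interference from what remains.

| Case | Suspected obstacle | Revealing test |
|---|---|---|
| RNA | Loose strand | Shorter fragment |
| Enhancer | Disrupted complex | Regional deletion |
| Xylanase | Free-ended linker | Bare domain |

A retained glycosylated linker can make the enzyme worse on straw than its bare domain, centring your interval on an inflated benefit. Reports are inconsistent, so check by adding the bare domain, cut a few residues after its last helix to guard stability.

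Interpolate each protein's dose, D, at several shared glucose targets. Calculate D(bare)/D(full length) for the net benefit of CBM plus linker, and D(domain plus linker)/D(bare) for the linker's effect. Propagate the curve-fitting uncertainty into both ratios. If the second clearly exceeds one, show both and lead with the first.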